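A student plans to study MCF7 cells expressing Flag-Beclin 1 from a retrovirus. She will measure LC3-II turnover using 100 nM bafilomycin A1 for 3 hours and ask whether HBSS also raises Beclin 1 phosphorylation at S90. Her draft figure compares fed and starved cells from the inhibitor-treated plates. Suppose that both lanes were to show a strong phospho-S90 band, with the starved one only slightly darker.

1. Could she conclude that starvation barely affects S90?

She could not. Her bafilomycin treatment itself induces phosphorylation at this site in fed MCF7 cells expressing Flag-Beclin 1. The fed lane is therefore no negative control, and a small gap between the lanes could conceal a substantial starvation response.

2. What should her figure contain?

It should show fed and starved cells, each with and without bafilomycin, probed for LC3, phospho-S90 and total Beclin 1. The change in LC3-II on adding the drug gives flux in each medium. The ratio of phospho-S90 to total Beclin 1 in the two drug-free lanes gives the effect of starvation. Comparing that ratio between the two fed lanes reveals what the drug adds.

3. What if fed cells show a band even without the drug?

MCF7 cells with retroviral Beclin 1 do show that band in normal medium, possibly because expression is high. She should quantify it as her baseline and report how far the starved, drug-free ratio rises above it.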